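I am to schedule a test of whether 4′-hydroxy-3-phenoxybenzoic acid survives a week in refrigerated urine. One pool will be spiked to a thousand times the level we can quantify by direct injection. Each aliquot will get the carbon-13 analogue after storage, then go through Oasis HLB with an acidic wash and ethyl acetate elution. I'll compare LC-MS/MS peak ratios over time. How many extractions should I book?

I will be judging the whole aliquot from whatever comes off a cartridge, and any step that selects can distort a comparison. Software that outlines leaf cells can make an extra-lobed mutant look normal, probably by missing its most lobed cells.

There will be real loss here. With these solvents HLB returns roughly 10% of this phenolic acid, while Bond Elut Plexa returns nearly everything, though a polar neutral can favour HLB.

To mislead me, that loss must either change the ratio or leave too little to measure. The analogue goes in before extraction and is lost in the same proportion, so the ratio holds. A tenth of so large a spike is still ample. Sorbent choice therefore can't change my answer about storage. I'll book triplicates on days 0, 3 and 7, nine HLB extractions plus the routine blanks.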